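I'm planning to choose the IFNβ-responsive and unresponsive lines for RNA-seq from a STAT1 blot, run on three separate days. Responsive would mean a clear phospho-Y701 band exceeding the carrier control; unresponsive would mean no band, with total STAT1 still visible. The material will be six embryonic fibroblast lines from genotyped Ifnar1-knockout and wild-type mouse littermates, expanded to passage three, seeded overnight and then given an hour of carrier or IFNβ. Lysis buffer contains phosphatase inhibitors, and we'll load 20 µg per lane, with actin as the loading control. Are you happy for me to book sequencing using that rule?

IFNβ needs IFNAR1 to activate STAT1 through the usual receptor complex, so you are asking the blot to confirm a nearly all-or-none difference for which you already have genotypes. The way to waste the sequencing would be to get three tidy blots and still put a line in the wrong group.

A false unresponsive call could come from inactive cytokine, phosphate loss during lysis or a failed antibody. Each would also remove the band from the wild-type lines, so none would pass unnoticed, and you have phosphatase inhibitors in the buffer. An hour is within the period when Y701 phosphorylation should be readily detectable, even if it is a little past the peak. A missed well or poor transfer is unlikely to hit the same line on three separate days.

Total STAT1 deserves a moment, because its expression is sustained by tonic type I interferon signaling and may well be lower in the knockouts. An absent phospho-band could then partly reflect having less protein to detect. However, your rule requires visible STAT1, actin distinguishes low expression from underloading, and the genotype independently supports the call. A line with undetectable STAT1 would simply fail to qualify.

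In the other direction, a swapped or substantially mixed culture could give a band in a supposed knockout, but that would conflict with its genotype and be evident. Basal phosphorylation from serum or other cytokines is covered by the carrier comparison. At passage three, there has also been little opportunity for the drift in interferon signaling that can accompany immortalization, and using littermates limits background differences.

Could a line phosphorylate STAT1 yet fail to induce the downstream genes? That is possible with a defect in STAT2 or IRF9, but nothing about early wild-type fibroblasts suggests one, and transcription is what the sequencing will measure. A preliminary qPCR would be very unlikely to change which lines you send.

Yes, I'm happy for you to book sequencing using that rule.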